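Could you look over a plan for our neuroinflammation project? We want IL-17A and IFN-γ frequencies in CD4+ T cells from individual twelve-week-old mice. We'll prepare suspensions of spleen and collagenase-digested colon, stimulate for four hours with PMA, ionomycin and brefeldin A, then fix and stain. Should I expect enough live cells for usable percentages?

You'll be driving cells hard soon after isolating them, and the stress of isolation can reduce what cells withstand. That becomes serious when a tissue's cells tolerate the sequence poorly and there are few to spare. Mouse dura appears to be such a case: digesting first reportedly costs viability, leaving noisy percentages, so it is stimulated whole.

That advice is specific to dura, however. Your tissues are spleen and colon, which supply far more T cells and for which stimulating suspensions is the established method. Expect some death, particularly in colon, but ample cells for usable percentages. Keep your order, stimulate at 37°C, and stain for viability and surface markers before fixing and permeabilising.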